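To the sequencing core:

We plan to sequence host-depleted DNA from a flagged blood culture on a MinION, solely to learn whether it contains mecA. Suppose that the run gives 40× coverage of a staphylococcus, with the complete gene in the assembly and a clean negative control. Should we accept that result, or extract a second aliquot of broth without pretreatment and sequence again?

Thanks for asking. Your sample passes through additional reagents before meeting a fragile sensor. Anything carried along in such a workflow can weaken detection, so that targets which are present get missed. Host-depleted blood culture extracts can kill nanopores early, probably for this reason, and depletion offers only about 1.6-fold more microbial data. That is why we normally extract untreated broth.

To mislead you, though, pore loss would have to leave the gene unread. Your pores may well die sooner than they should, but that subtracts reads and cannot create a complete mecA. In the case you describe, you would already have the gene, at coverage above the usual 25× target. Accept the result and report mecA as detected. A second extraction would add nothing to that answer.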